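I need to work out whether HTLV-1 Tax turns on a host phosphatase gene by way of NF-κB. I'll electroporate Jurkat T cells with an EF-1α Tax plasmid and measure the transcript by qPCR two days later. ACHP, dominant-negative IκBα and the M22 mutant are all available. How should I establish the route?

It's tempting to use everything and trust the consensus. But these tools all require the starting signal to be left intact, and a unanimous answer means little when one failure could produce it. I think of the two stains used to follow DNA breaks: they belong to one signalling pathway, and can clear together while the breaks remain.

For me, that single failure would be losing Tax. The phosphatase transcript could drop three times over, and I'd wrongly credit NF-κB with carrying the signal.

Tax protein can indeed turn over faster in T cells lacking NF-κB activity, so all three tools are exposed, even with EF-1α driving steady mRNA. The literature is divided, so I'll quantify Tax by western in every culture I take RNA from. I'll use 2.5 µM ACHP beside an uninhibited series of decreasing Tax plasmid, at constant total DNA, and compare induction at matched protein. Then I'll cross-check with a short inhibitor time course, where a real downstream target's nascent RNA should fall before Tax does.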